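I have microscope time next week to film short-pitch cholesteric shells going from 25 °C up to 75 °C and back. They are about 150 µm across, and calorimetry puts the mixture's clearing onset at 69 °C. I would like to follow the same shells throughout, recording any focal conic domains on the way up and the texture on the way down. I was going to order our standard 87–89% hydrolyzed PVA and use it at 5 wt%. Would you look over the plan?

Split this into two batches, because your two aims need different stabilizers.

For the round trip, order PVA that is at least 98% hydrolyzed. Your standard grade is likely to look fine at 75 °C and then lose its shells in the first seconds after they reenter the cholesteric phase. Buying longer chains will not rescue it. Dissolve the new grade at 90–95 °C and put 5 wt% in the inner and outer solutions alike.

The price is that you will see little anchoring change. A 98% grade of 13–23 kg/mol permits a few focal conic domains on the thin side, and a 99+% grade of 85–124 kg/mol stays tangential until clearing.

For the domains, therefore, make a second batch with 1 wt% Pluronic F-127. Look for an onset roughly 14 K below clearing, near 55 °C, and turn back before 69 °C.

Survival is known only qualitatively, for one mixture family, so rehearse the round trip on a few shells and count them at both ends. If any burst, increase the hydrolysis before changing the cooling rate.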